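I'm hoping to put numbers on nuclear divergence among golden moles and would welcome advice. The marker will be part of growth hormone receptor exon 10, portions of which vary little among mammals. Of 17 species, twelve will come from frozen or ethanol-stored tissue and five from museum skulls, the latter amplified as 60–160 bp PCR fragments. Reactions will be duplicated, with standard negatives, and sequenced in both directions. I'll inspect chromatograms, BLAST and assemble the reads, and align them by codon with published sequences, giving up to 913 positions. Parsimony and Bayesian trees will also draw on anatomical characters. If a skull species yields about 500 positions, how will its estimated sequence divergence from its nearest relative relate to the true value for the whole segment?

It should be a reasonable approximation of the whole-segment value, though less precise than a complete sequence, and it could fall on either side. Calculate it over the positions both species share, treating the rest as missing.

The main limit is how few differences you will be counting. If the true divergence is 2%, there are about 18 differences across 913 positions, and you would expect about ten in your 500. With differences scattered fairly evenly, the standard deviation is roughly two, so most estimates would fall between about 1.2% and 2.8%. Closer relatives will have larger proportional errors. Because your fragments are blocks, recovering mostly conserved stretches will lower the estimate, and mostly variable stretches will raise it. You can gauge this by trimming your complete sequences to the same positions and comparing distances before and after.

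With old skulls and short amplicons, it is natural to wonder about DNA from humans or other unrelated mammals, especially in the conserved portions. To distort your estimate, though, a foreign fragment would have to appear in both reactions, leave the negatives clean, and then pass as golden mole in BLAST and in an alignment containing twelve species from good tissue. Contamination on the skull itself could clear the first two hurdles, but is very unlikely to clear the last. Golden moles are afrotherians, far removed from humans, rodents and livestock. At a rough 15–25% divergence, a 100 bp contaminant would carry around twenty mismatches and match its source much better. Even a fairly conserved fragment should have several diagnostic sites, while one too conserved to recognise would contribute almost no false differences.

You can therefore use the skull sequences that pass your checks. Report each divergence with the number of sites compared and an interval, and avoid ranking species pairs whose distances differ by only a few substitutions.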